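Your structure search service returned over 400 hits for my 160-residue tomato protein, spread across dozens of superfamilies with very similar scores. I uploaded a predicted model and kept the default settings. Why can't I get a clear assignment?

Most likely, your model is matching through a small, common piece of structure, such as a helical hairpin or bundle, that occurs in many unrelated superfamilies. Hundreds of nearly tied hits usually mean that none is specific. I can't tell for certain without the model and alignments, but two checks should separate the possibilities.

First, colour the model by pLDDT, usually stored in the B-factor column. If much of it is below 70, the search may be matching isolated helices in an unreliable prediction. Trim uncertain tails and any signal or transit peptide predicted by SignalP or TargetP, then resubmit the compact core. If the predicted aligned error plot shows two separate blocks, search each alone. If no confident core remains, the protein may be disordered, fold only with a partner, or have too few known relatives to predict well.

Second, see where the top twenty hits align. If they all cover the same 40 to 60 residues, you have a generic motif. Filter for about 70% coverage of both your core and the target domain, and a TM-score above 0.5, using TM-align if needed. Use rigid alignment for this, since flexible fitting can bend a small protein onto almost anything similar. If many superfamilies still match over the whole core, you probably have a common fold or repeat, and shape alone cannot choose among them. Check whether they share a CATH topology or ECOD X-group, which would give you a useful broader assignment.

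Sequence evidence is the best tiebreaker. Run InterProScan and HHpred, and see whether residues conserved among plant homologues match a candidate's functional sites. Look especially at cysteines, because their spacing identifies many small secreted plant proteins. An annotated Arabidopsis orthologue may also settle it quickly.

Should nothing stand out, report the fold, if there is a clear one, and leave the superfamily unassigned rather than borrowing the top hit's function.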